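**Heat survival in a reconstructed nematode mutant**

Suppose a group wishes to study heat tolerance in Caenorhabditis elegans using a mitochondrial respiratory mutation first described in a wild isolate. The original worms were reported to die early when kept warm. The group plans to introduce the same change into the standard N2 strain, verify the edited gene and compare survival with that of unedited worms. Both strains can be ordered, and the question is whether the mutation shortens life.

A hasty report of normal survival could wrongly declare the mutation harmless, when the reconstructed worms simply lack another mitochondrial variant that its effect requires. Such a variant may cause no defect alone, so healthy parents and a verified edit offer no assurance. In Drosophila, CoI T300I causes death in the heat with leucine at CoIII 109, yet the widespread proline rescues it.

Before predicting survival, sequence the whole mitochondrial coding region of your own N2 and wild-isolate cultures, and compare each with the original mutant. Make the mutation in the original maternal lineage, or in the closest match carrying any known required variant. If N2 chromosomes are wanted, repeatedly cross hermaphrodites of that lineage to N2 males and keep the cross progeny. The reverse cross would leave N2 mitochondria in the line. Confirm the haplotype and homoplasmy, then run a pilot beside unedited donor worms backcrossed in the same way.

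The evidence comes from one interacting pair in flies, and nuclear modifiers are also possible. To test this allele, compare its effect on both mitochondrial haplotypes in one nuclear background.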